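Someone counting tumour cells in blood would expect a stain that lights up a reference line to find other cells bearing the same protein. In fact, it can miss most cells that bear only a little. Any test validated on a strong example risks scoring weak positives as negatives.

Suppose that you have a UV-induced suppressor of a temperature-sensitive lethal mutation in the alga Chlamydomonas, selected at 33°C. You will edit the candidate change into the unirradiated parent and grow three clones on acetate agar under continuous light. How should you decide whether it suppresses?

Here too, the available benchmark comes from a strong example, and could hide anything weaker.

| Staining | Suppression |
|---|---|
| Bright reference line | Isolate, possibly aided by other variants |
| Dim cell | Clone with the candidate alone |
| Detection limit | Survival at 33°C |
| Missed cell | Real suppressor rejected |

A stain can be amplified, but here you lower the hurdle. Recreated worm suppressors can look inactive at the screening temperature yet rescue half a degree below it. Treat that as a reason to check in algae.

Step down from 33°C by 0.5°C until the parent barely survives. Plate parent, isolate and clones together at every step, and revert the candidate in the isolate to test necessity. Read rescue confined to milder temperatures as partial suppression.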